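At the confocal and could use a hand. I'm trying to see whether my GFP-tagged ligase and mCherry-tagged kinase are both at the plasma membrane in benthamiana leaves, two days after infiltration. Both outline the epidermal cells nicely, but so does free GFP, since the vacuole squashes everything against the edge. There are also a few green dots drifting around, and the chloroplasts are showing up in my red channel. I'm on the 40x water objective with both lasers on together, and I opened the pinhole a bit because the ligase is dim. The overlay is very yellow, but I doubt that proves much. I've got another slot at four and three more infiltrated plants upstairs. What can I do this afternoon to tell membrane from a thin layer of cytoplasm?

Plasmolyze a leaf piece in 0.8 M mannitol for 15–30 minutes, alongside free GFP. Look for a smooth retracting outline and labeled Hechtian strands stretching to the wall. Cytoplasm retracts too, but looks patchier. In untreated cells, streaming transvacuolar strands indicate a cytoplasmic pool.

Right now, switch to line-sequential scanning, return to 1 Airy unit with averaging, and collect mCherry at 590–630 nm to exclude most chlorophyll. The dots may be endosomes or Golgi.

For four o'clock, infiltrate 5–10 µM FM4-64 and image within 15 minutes, ideally without mCherry, which overlaps it. In line profiles, membrane GFP peaks with the dye, while cytoplasmic GFP peaks inside it, most clearly beside the nucleus. Freeze spare leaves for microsomal fractionation in case it stays ambiguous.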